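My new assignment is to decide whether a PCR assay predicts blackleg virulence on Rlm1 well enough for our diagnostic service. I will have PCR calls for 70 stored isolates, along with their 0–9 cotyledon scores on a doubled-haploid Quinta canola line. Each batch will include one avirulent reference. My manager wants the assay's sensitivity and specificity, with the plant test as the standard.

Those figures will only be as good as my plant calls. Rlm1 responds weakly in a doubled-haploid Quinta line, so an avirulent isolate scoring 3–4 with the gene in Topas sometimes reaches 7 or more. If I call everything above 6 virulent, I will count correct PCR results as missed virulence and could reject a good assay. Homozygous seed does not protect me here. Neither does the reference, because the weakening differs among isolates.

So every high Quinta score starts as undetermined, whether or not PCR agrees with it. I need Topas Rlm1 seed, checked with several known avirulent isolates and a virulent one. Each undetermined isolate goes onto that line, Quinta and the susceptible parent, Topas DH16516, in one run scored at 14 days.

If the parent fails to exceed 8, I repeat with fresh inoculum. Otherwise Topas Rlm1 decides: resistance means avirulent, and full disease means virulent. I will list intermediates as unresolved and calculate sensitivity and specificity only after these retests.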